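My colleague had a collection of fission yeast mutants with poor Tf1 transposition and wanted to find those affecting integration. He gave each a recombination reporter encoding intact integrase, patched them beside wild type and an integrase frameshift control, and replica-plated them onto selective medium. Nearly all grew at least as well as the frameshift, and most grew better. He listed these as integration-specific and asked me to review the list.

Rescore the mutants against integrase that is present but catalytically dead. The protein boosts recombination even when it cannot integrate, so the frameshift, which lacks it, sets the bar about a third too low. Having most candidates beat that control is itself a warning.

Use several active-site substitutions, checked for normal protein levels and loss of integration. Run them with wild type, the frameshift and the candidates on the same reporter. Count recombinants per viable cell from liquid cultures, since patches can conceal a severalfold drop.

Call the substitutions' mean fraction of wild type B, and expect it to be near two-thirds. Place the cutoff a little under your measured B, allowing for variation between alleles and replicates. For each candidate, divide its own fraction of wild type by B. A strain level with the frameshift has only about two-thirds of the expected signal and should come off the list.

Also remove strains whose Gag or integrase is down twofold or more. Describe the remainder as late-step candidates, because a direct role in integration is still unproven.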